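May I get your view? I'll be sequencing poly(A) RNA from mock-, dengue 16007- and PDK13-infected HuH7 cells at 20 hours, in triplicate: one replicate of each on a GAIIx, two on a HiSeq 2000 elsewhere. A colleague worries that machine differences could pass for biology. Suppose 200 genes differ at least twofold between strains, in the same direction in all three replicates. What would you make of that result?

I would take those 200 genes as real differences between the two infections at 20 hours, assuming they pass the usual false discovery threshold. My worry was the machines, but let me think through what they would have to do. To mimic a strain effect, the instrument would need to track with the strain, as it would if 16007 went on the GAIIx and PDK13 on the HiSeq. Here, each machine gets mock and both viruses, so any bias from the instrument or site falls on both sides of each comparison and largely cancels.

Could lower GAIIx depth do it? That would make weakly expressed genes noisier in one replicate, but it would hardly produce twofold changes that recur in both HiSeq replicates. Agreement across the machines actually makes the result more convincing.

So I'm happy with the design. Include sequencer as a blocking factor in the count model, then compare each strain with mock to see which genes are induced or repressed more strongly by each virus.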